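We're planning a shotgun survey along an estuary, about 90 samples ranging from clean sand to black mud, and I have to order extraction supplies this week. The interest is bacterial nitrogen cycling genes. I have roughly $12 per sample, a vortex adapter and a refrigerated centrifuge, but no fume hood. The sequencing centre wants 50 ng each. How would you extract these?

I'd use the DNeasy PowerSoil Pro kit for all 90. It works with your vortex adapter, needs no phenol or chloroform, and handles the humics in black mud well. One chemistry throughout also keeps extraction bias from masquerading as an estuarine gradient. Get a quote, but it should fit within $12 a prep. Order at least 100 preps, and more if the budget allows, to cover blanks and repeats, plus a Qubit high sensitivity kit.

- Freeze the sediment promptly, ideally at −80 °C. Mix each sample, spin briefly and remove the pore water before weighing.
- Load 250 mg of mud or up to about 500 mg of sand, which holds less biomass.
- Vortex at full speed for 10 minutes, or 15 to 20 with more than 12 tubes on the adapter, keeping the load and time consistent.
- Centrifuge at room temperature, since cold can precipitate buffer components.
- Elute in 50 µL after a few minutes on the membrane. You need just over 1 ng/µL, but check the centre's minimum concentration.
- Randomise sites across batches, with a blank in each and a mock community in one.

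As soon as the kits arrive, try your two cleanest sands and two blackest muds. Mud should give ample DNA, so sand is the main risk. If it falls short, lyse two to four tubes and load them onto one column, which takes extra bead tubes and buffer. Ask about low input libraries too, as many centres can work from 1 to 10 ng, though it is best to use the same library method throughout. If mud eluates are brown or inhibit a test PCR, add a magnetic bead cleanup.

If pooling still gives very little, the grains may be binding released DNA, so try washing the cells off in 0.12 M sodium phosphate (pH 8), removing the solids at 500×g, then pelleting the cells at 10,000×g and beating only those. This helps only in some sediments and misses firmly attached cells, so compare whole cell spike recovery and native 16S profiles with the standard prep before switching the set.

ZymoBIOMICS DNA Miniprep is a reasonable substitute for the whole set if price or delivery is a problem. PowerMax Soil takes up to 10 g and suits very barren sand, but it is too expensive for more than a few samples and needs a rotor for 50 mL tubes.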